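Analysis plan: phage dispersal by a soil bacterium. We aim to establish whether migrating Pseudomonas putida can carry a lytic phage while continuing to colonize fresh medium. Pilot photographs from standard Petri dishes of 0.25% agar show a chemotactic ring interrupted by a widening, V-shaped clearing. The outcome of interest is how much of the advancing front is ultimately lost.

We will not project the pilot angle outward. Attractant left by killed cells can pull the flanks together beyond the reach of a standard dish, reducing the loss to a thin infected track. This expectation comes from E. coli and requires checking in our organism.

Hosts will be passaged from the leading edge until speed stabilizes, then inoculated near a corner of 24-cm plates. Phage will be placed 2 cm ahead at several doses. Plates will be covered with mineral oil and photographed for 48 hours, or longer if migration is slow.

The primary outcome will be gap width at the front over time, traced by subtracting consecutive images to exclude later lysis. Stable transport will require both a width plateau and equal infection and front speeds. Gaps still changing at the wall will be reported as unresolved.

Supporting simulations will separate nutrient from attractant and use about 1/CV² infection stages, where CV is the latent period's coefficient of variation. Omitting either feature can falsely predict a lasting gap.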